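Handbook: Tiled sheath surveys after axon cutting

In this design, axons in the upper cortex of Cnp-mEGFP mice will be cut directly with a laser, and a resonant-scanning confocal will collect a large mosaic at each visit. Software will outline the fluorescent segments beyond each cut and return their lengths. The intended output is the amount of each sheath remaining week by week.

1. Before the survey, rescan a few fragmented sheaths with more averaging or power. Faint membrane may join the pieces, and the software will score whatever goes undetected as lost.
2. Accept thin strands that exceed local background and follow the sheath in individual slices, because blur and crossing processes also add signal.
3. If none appear, try two-photon on those sheaths, since it may show more. Switch only if it adds meaningful length.
4. Acquire every mosaic, including baseline, with any settings that reveal strands, so that visits are comparable, and add the strands to each sheath's total.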